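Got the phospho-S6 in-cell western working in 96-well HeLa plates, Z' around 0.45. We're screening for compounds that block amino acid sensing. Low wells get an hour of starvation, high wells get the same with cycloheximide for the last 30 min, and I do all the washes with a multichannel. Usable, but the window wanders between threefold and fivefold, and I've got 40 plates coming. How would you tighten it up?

I'd replace the cycloheximide with a defined amino acid add-back. Cycloheximide activates mTORC1 partly by letting amino acids from protein breakdown accumulate, so your high signal depends on proteolysis and cell condition. That's my best bet for the wandering window, and it could make lysosome or proteasome inhibitors score as hits. Thirty minutes without translation can also deplete short-lived mTORC1 inhibitors, including REDD1 and possibly the GATOR1 subunit NPRL2. GATOR1 signals amino acid shortage, so weakening it could hide the very compounds you want.

1. Starve for 60 minutes, with compounds present for the last 30, then add amino acids to 1x for 30 minutes. Use one batch of pH-adjusted concentrate, give low wells a blank addition, and keep DMSO and any dialysed serum constant.
2. Wash twice with warm starvation medium at a fixed aspiration height, since leftover medium raises the lows. Fix by adding formaldehyde directly to 4%, staggering plates to match timing.
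3. Seed about 10,000 cells per well, settle them for 20 minutes at room temperature to reduce edge effects, and normalise to a cell stain.
4. Give every plate at least eight highs, eight lows and a few 250 nM Torin1 wells.

Before committing 40 plates, compare both stimuli on split plates over three days, aiming for Z' above 0.5 with add-back. If the lows wander or sit well above Torin1, add a wash or starve for 90 to 120 minutes, as phospho-S6 decays slowly. If the highs are weak, include 100 nM insulin in all wells.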